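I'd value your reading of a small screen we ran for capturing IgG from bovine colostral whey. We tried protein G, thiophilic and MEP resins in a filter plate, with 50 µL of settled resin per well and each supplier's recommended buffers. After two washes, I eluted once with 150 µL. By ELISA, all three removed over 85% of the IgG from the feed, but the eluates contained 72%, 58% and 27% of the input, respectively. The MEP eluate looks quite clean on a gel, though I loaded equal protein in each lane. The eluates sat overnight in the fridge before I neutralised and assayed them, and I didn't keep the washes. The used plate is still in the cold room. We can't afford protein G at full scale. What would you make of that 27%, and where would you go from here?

My best bet is that most of the missing IgG is still on the MEP resin, so I wouldn't reject it yet. MEP releases protein as it becomes positively charged, below about pH 4.8. With only three resin volumes of eluent, retained wash buffer and the ligand itself can keep the pH too high. Even protein G gave just 72%, which fits with a single elution leaving material behind.

Next I'd suspect loss in the washes, particularly if either was water or low in salt. Overnight acid exposure could also have reduced the ELISA signal, though protein G eluates are usually more acidic and yours fared reasonably well. The gel is encouraging for purity, but equal protein loading hides differences in yield.

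Go back to the plate today. Elute all three resins three more times with 150 µL, mixing for ten minutes each. For MEP, use 50 mM acetate at pH 4.0 twice, then 50 mM citrate at pH 3.0. Check each fraction's pH, neutralise immediately with 1 M Tris, and measure A280 and ELISA. Then boil a little resin in SDS sample buffer and run it beside equal volumes of the old and new eluates.

IgG in the new fractions or on the resin confirms incomplete elution, although storage may have made it harder to release. Much more IgG in the original eluate by gel and A280 than by ELISA points to damage or assay interference. If it appears nowhere, suspect the washes and use loading buffer for them next time.

Then repeat MEP and thiophilic with fresh resin, keeping every fraction and comparing MEP elution at pH 4.5, 4.0 and 3.5. Add a well with 0.5 M acetate at pH 4.0, since in a thick slurry a stronger buffer can release more than a lower pH does. That doesn't hold for every MEP material and can cost purity, so check by ELISA and gel. I'd choose MEP if recovery reaches roughly 75% and purity holds, because it needs no added salt to bind. Watch for beta-lactoglobulin near 18 kDa as you elute harder. Thiophilic resin is a good fallback with gentle, neutral elution, provided you can accept buying and disposing of the sulfate at scale.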